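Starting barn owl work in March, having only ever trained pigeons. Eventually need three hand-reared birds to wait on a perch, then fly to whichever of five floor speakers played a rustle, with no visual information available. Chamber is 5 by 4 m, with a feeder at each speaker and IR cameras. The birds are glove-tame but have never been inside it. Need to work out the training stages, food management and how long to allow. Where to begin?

Begin with weights and feeder training in the light, and remove vision last. I would allow four to six months. Your pigeon shaping skills will transfer, but owls give far fewer trials, often 10 to 20 daily, and may sit motionless when uneasy.

Spend two weeks recording free-feeding weight and intake while introducing each bird to the dimly lit chamber. Expect roughly 50 to 75 g of mice or chicks daily, depending on the bird. Deliver that as rewards of 2 to 3 g, making up the ration afterward with whole prey. Reduce weight only until they work promptly, often by 5 to 10%, with a floor agreed with your vet. Weigh before every session and note pellet casting, since an owl about to cast may refuse food.

Next, allow two to four weeks for eating from the feeders and returning to the perch. Reward the return from the outset, or you will be fetching owls in the dark. Over another month, teach flight to a repeating rustle, starting with one speaker and quickly expanding to all five in shuffled order. Operate the feeder only after landing so its noise cannot guide the choice, and pad the landing areas.

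Then spend about three weeks building the wait from one second to a variable five to fifteen. Play the rustle only when the bird is settled, and let early departures earn nothing. Dim the lights over the following month, keeping the layout fixed and advancing after three sessions at 80% correct. Shorten the sound last, ending it before takeoff if you need to exclude guidance in flight.

Use 940 nm illuminators if your cameras allow, since 850 nm ones glow visibly, and cover indicator lights. If a bird stops flying, check its weight and go back one light level. A faint perch light, switched on only after the choice, helps reluctant returners. March is also breeding season, so mature birds may start slowly.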